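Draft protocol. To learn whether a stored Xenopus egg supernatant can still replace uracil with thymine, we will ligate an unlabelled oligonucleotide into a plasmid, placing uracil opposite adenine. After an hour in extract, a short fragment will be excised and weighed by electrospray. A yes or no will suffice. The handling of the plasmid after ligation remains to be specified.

Comments. PCR would copy uracil as though it were thymine, but your direct mass measurement distinguishes them.

A substrate's construction can steer how it is processed. Ligated DNA is relaxed, which in egg extract largely suppresses patches beyond two nucleotides, probably through an effect on protein assembly. That may well happen here, but it only misleads a measurement that depends on patch length. Active extract repairs relaxed circles, and exchanging unlabelled neighbours for identical nucleotides changes no mass. Short and long patches give you the same product, so use the circles as ligated.

1. Remove unsealed DNA with exonuclease, then phenol-extract and precipitate.
2. Confirm closure on an ethidium gel.
3. Incubate about 150 nM plasmid with 1.5 µg/µl extract protein, alongside a buffer control.
4. Score a 14 Da gain in the lesion strand as repair.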